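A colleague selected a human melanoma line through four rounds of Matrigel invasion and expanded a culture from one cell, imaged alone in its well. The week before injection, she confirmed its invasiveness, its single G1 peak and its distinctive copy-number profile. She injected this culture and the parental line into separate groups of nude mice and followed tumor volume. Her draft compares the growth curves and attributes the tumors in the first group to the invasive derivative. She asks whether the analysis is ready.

The analysis can go ahead as drafted. Attribution becomes a problem when an enriched population is injected without cloning. Such a pool can stay invasive for months while carrying many parental-like cells, which may then produce almost all of its tumors and metastases. In that setting, one needs a distinguishing marker and a comparison of the selected cells' share in the inoculum and in each lesion.

Here, the culture descended from a single cell and was verified just before use. The cloning step removed any parental-like cells carried along through the chambers, so there was no leftover population to take over. Tumors arising from that injection descend from the clone, and measuring subpopulations in every lesion would add little to this claim.

She should compare tumor incidence and growth in the usual way, treating the mouse as the experimental unit and accounting for repeated measurements. Her methods should record the cloning and the date of verification. The conclusion applies to this clone in nude mice, and she can attribute its tumors to it directly.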